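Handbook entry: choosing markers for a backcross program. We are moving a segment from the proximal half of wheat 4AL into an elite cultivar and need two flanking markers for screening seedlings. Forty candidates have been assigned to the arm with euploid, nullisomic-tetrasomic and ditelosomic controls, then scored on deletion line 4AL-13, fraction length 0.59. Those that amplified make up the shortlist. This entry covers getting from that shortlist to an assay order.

Confirm the shortlist's positions first. Although nominally a terminal deletion, 4AL-13 retains a fragment from near the telomere. A marker on it would pass your screen yet recombine readily with the target.

1. Score the shortlist on the whole 4AL series. At minimum, add two independent lines with more distal breakpoints, one just beyond 0.59. Fresh 4AL-13 DNA would only reproduce the error.
2. Keep markers present in 4AL-13 and all the less deleted lines, because truly proximal sequence survives every smaller deletion.
3. Set aside markers missing from less deleted lines and place them using the rest of the panel. Retest lone exceptions, since PCR can fail. Give a shared exception its own bin, since it indicates a rearrangement.
4. Order the lines so that their marker sets nest with the fewest violations, because published fraction lengths can misorder close breakpoints.
5. Check survivors against an assembly or genetic map. Distrust matches to 7AS and 7DS, because distal 4AL carries a segment from 7BS.
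6. Order assays for the closest confirmed polymorphic marker on each side of the target.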